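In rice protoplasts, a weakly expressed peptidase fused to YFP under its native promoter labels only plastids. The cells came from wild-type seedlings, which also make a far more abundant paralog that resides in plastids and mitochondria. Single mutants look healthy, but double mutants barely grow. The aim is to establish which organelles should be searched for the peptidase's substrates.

The natural first move is to increase laser power. However, an organelle looks positive only when its pool of fusion outshines background, and stronger illumination brightens both.

That pool depends on the protein, its promoter and the cell's genotype. An abundant, redundant paralog can keep it below detection, and no microscope setting removes the paralog. It follows that you should vary genotype while holding the construct fixed.

Transfect the native-promoter fusion into verified paralog-knockout and wild-type protoplasts together. To test abundance separately, give wild type a ubiquitin-promoter version. A day later, image single sections at matched settings suited to faint mitochondria. Take thresholds from dye-only cells of each genotype, confirm detection with tagged paralog, and count the positive fraction per batch.

If both changes reveal mitochondria, targeting is supported, though the wild-type amount remains unknown. If only overexpression does, mistargeting remains possible. Check the knockout for increased peptidase transcript. The effect is unexplained and documented for just one Arabidopsis pair, so seek confirmation in wild-type mitochondrial proteomics.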